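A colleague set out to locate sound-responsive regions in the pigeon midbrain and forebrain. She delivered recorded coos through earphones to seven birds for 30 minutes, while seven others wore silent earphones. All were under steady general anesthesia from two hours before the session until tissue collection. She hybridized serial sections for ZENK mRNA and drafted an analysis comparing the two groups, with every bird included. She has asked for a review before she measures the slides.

The proposed comparison is sound. The usual worry with playback maps is that awake birds move in response to the sound, even in darkness. Movement induces ZENK in its own set of brain regions, which can then be mislabeled as auditory. In such experiments, stillness measured on video has to determine which birds are included and how many are tested.

These pigeons were anesthetized throughout, so the coos could not set them walking or flapping. ZENK mRNA is also short-lived, and the two hours before playback allowed expression from earlier activity to subside in both groups. She has no reason to score hops, add a moving group or enlarge the playback group to cover exclusions.

She should carry on with the ordinary analysis.

1. She should conceal group identity on the slides and confirm that both treatments are represented in each hybridization batch.

2. She should define each region from anatomy, without letting the labeling guide its outline, and sample matching levels in all birds.

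3. She should measure the signal at fixed imaging settings and apply a single rule for background subtraction.

4. She should combine the sections into one mean per region for each pigeon, because the bird is the experimental unit.

5. She should estimate the difference between coos and silence for each region, give its confidence interval, and adjust the tests for multiple comparisons. If there were several batches, batch belongs in the model.

6. She should identify regions with reliably greater expression after playback as sound-responsive under these conditions.

The report should name the anesthetic and note that anesthesia can strongly dampen gene induction, so an unlabeled region might still respond in an awake pigeon. With that limit stated, she can go ahead with all fourteen birds.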